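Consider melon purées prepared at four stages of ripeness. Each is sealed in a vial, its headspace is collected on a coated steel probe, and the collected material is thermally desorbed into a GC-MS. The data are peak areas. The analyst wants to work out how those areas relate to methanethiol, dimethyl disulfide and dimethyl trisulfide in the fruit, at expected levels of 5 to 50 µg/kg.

Replace the probe with a thin-film SPME device plus one glass-jacketed PDMS stir bar. Each peak represents what was collected, minus losses, plus anything formed. If steel oxidizes thiol, which remains unproven, methanethiol vanishes and polysulfides grow, even with carbon coatings. Hence we avoid steel. Uptake needs area and capacity, which film and bar respectively supply. It also needs time, so both share unstirred headspace for 150 minutes at 40 °C. Desorbing them together sums their loads.

Findings elsewhere are mixed, so spike only methanethiol, near 10 µg/kg, and check for recovery without conversion.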